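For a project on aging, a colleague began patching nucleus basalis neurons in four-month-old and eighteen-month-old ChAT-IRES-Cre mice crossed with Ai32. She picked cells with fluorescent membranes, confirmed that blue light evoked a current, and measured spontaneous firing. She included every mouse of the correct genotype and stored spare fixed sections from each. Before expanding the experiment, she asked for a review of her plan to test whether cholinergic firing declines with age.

The choice of mice is reasonable, but the plan needs an independent check of cell identity. Fluorescence and photocurrent come from the same fusion protein, so their agreement says nothing further about transmitter type. Both persist in any cell that once expressed Cre.

In the basal forebrain, ChAT crosses ordinarily label almost only cholinergic neurons and perform about as well as virus given to adults. However, labs do not all get the same result, and with Ai32 she should expect obvious off-target expression in something like one mouse in twenty. I recommend these steps.

1. Survey the stored sections from every animal, and remove mice with clearly ectopic labeling, without reference to their firing data.
2. Stain for ChAT at both ages.
3. Count reporter-positive cells in the nucleus basalis, then count those that also contain ChAT. Divide the second number by the first.
4. If both ages reach 0.95, continue with the cross. Use 250 µm coronal slices cut in cold NMDG solution, and add biocytin fills to identify individual cells.
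5. If either age falls short, move both groups to virus. After piloting the coordinates, inject reporter-free driver mice unilaterally with about 30 nl of AAV10-hSyn-DIO-mCherry at a few times 10^12 genome copies per ml. Eight weeks is the usual injection age, but she should inject four weeks before each recording age.
6. Repeat the ChAT count in injected histology animals, since virus also needs verification. Injected Cre-negative littermates should have virtually no signal, and any labeling calls for a lower titer or a new batch. Then patch away from the track.

A good result would not justify using a Vgat-IRES-Cre cross for a GABAergic comparison. That cross can also light up most of the region's cholinergic neurons, so she should start with adult injection and validate it by Vgat in situ hybridization.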